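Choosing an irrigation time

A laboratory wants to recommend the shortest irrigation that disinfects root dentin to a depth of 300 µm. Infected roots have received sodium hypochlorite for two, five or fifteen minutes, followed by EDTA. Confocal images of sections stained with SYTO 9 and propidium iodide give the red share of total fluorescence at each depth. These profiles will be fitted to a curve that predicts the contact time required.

Before fitting, establish how much red belongs to the dentin itself. Hypochlorite, particularly with EDTA, can make bacteria-free dentin stain red, fading with depth just as killing would. The curve could therefore recommend too short a time. Prepare roots without hypochlorite, give uninfected roots each complete irrigation schedule, and image them at matching settings, depths and root levels. Fit only bacterial signal distinguishable from this background. If none is distinguishable, choose the time by culture. Evidence for the artifact is limited and no correction factor exists, so each laboratory must measure its own.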